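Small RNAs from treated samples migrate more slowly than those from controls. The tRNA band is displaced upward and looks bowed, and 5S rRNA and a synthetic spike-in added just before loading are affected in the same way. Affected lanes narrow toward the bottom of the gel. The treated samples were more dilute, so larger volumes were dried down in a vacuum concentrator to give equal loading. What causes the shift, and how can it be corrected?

The likeliest cause is salt concentrated during the dry-down. Evaporation removes water but leaves salts and buffer behind, so the treated lanes received more of both. Salt lowers the local electric field, which slows and bows small RNAs and distorts lane width. Because the spike-in shifted too, despite never experiencing the treatment, the shift is not evidence of a change in the tRNA.

I would desalt all the samples, including the controls:

1. Bring each to 100 µl with water, then add 10 µl of 3 M sodium acetate (pH 5.2), 15 µg of glycogen and 330 µl of ethanol.
2. Chill at −20 °C for at least an hour, or overnight if very dilute.
3. Spin at 16,000 × g or more for 30 minutes at 4 °C.
4. Wash twice with cold 80% ethanol, which removes salt while retaining small RNAs. Spin again briefly and pipette off the last drops.
5. Air-dry for a few minutes, dissolve in water and measure the concentration again.
6. Load equal amounts in equal volumes of formamide buffer after heating at 70 °C for five minutes. Flush urea from the wells just beforehand, and put loading buffer in the empty lanes.

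To confirm the cause on the same gel, run treated RNA before and after cleanup, alongside spike-in alone. You can also dry down a matching volume of the sample buffer and add spike-in to it. If that reproduces the distortion, the buffer is responsible.

If the shift survives precipitation, suspect carryover of something that precipitates with the RNA, such as phosphate, or residual extraction reagent. A low A260/A230 ratio suggests guanidine or phenol, although a normal ratio does not exclude ordinary salts. Use a spin desalting column or a silica cleanup kit rated for small RNAs, since standard RNA columns lose much of the tRNA.

For future preparations, dissolve the treated RNA in less water, or concentrate it by precipitation.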